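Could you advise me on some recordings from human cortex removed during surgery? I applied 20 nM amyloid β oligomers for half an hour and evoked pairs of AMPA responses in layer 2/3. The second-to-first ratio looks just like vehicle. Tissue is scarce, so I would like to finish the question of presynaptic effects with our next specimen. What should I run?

Ordinarily you would add recordings and call release unaffected, but more pairs cannot remove a bias. Amyloid might disguise increased release by desensitizing AMPA receptors at rest. That proposal is unreplicated, and whether desensitization usually reduces the ratio is contested, so test your own tissue.

Spend the specimen first on FM1-43 unloading, comparing oligomers with vehicle. Low concentrations can raise release, while higher ones can lower it. Use spare slices for supporting recordings with 100 µM cyclothiazide in both groups, plus time-matched slices without it to reveal its own effect. Meanwhile, describe release as unresolved.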